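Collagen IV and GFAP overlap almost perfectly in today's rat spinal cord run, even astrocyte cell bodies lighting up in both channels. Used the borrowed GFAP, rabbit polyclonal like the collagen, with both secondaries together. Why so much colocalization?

The overlap is almost certainly an artifact of using two rabbit primaries. Any anti-rabbit secondary binds both, so each channel shows collagen IV plus GFAP. The astrocyte cell bodies give it away, and this run can't be used for colocalization.

1. The simplest fix is chicken or mouse anti-GFAP with your rabbit collagen IV on fresh sections. Start around 1:1000 for chicken or 1:500 for mouse, overnight at 4 °C, then use highly cross-adsorbed secondaries at 1:500. Any anti-mouse should be adsorbed against rat IgG.
2. If you'd rather keep the rabbit GFAP, pair it with goat anti-collagen IV, using donkey secondaries and donkey serum for blocking.
3. If both rabbits must stay, finish the collagen stain with its secondary, block with normal rabbit serum, and then add directly conjugated GFAP antibody. Simply staining in sequence without blocking will still cross-label.

To confirm, stain one section with only GFAP primary and both of today's secondaries. Astrocytes should appear in both channels. Include single-label controls next time and scan sequentially to exclude bleed-through.

If you need results before new antibody arrives, stain adjacent sections separately. With a clean double stain, expect GFAP to hug the outside of collagen-positive vessels, with some apparent overlap there and at the pia because the layers are closer than a confocal can resolve.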